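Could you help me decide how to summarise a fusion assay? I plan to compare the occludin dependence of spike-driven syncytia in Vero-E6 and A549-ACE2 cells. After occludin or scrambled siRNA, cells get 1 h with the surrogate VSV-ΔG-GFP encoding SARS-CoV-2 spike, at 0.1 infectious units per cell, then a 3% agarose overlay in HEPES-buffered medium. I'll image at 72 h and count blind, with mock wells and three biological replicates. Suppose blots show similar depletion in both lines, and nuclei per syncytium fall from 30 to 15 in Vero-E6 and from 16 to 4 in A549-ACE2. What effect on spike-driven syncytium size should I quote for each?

Quote a 50% reduction in nuclei per syncytium for Vero-E6 (30 to 15) and a 75% reduction for A549-ACE2 (16 to 4), each relative to its scrambled control. Calculate confidence intervals from the three biological replicates.

Could the VSV backbone be causing some of this fusion? That would require G, its only fusion protein, whose gene is deleted. Any G carried over from stock production cannot be replenished and needs acidic conditions, which your buffered overlay does not favour. Syncytia at 72 h can therefore be attributed to spike. With similar depletion in both lines, your figures suggest that syncytium size depends more strongly on occludin in A549-ACE2.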